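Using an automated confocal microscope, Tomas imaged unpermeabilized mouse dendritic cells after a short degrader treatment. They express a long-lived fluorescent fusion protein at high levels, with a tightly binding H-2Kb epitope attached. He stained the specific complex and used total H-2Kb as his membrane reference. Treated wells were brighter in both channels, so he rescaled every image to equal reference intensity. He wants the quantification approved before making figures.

Undo the rescaling and compare specific intensity at fixed acquisition settings, after subtracting stained antigen-free background. Total H-2Kb is an unsafe reference because peptide availability can restrict how much reaches the membrane. A burst from the degraded fusion may brighten both channels, and equalizing one removes real signal from the other. Plot the total separately, then image H-2Db and parental cells with and without degrader. If only H-2Kb rises, and only in expressing cells, added peptide is the likely explanation. This behavior is documented in just one line, so check it here.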